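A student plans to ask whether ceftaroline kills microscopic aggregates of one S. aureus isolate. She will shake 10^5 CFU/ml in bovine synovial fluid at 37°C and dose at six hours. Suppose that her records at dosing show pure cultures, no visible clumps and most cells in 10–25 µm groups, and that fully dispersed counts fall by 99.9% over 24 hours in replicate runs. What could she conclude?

She is treating a developing specimen at just one time. This misleads when the stage reached differs from the stage named in the conclusion. S. aureus can pass from 5–30 µm aggregates at about six hours to visible clumps at about nine. Both occur in joints and may respond differently, so dosing must match the intended size, and a general claim needs both. Results also vary among laboratories, so the timing should be checked locally.

Her records supply that check, and her question concerns only microscopic aggregates. The size tested is the size claimed, so six hours is the right dosing time and no further condition is needed. She can report that, at the concentration used, ceftaroline kills 99.9% of this isolate's cells in cultures of microscopic aggregates.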